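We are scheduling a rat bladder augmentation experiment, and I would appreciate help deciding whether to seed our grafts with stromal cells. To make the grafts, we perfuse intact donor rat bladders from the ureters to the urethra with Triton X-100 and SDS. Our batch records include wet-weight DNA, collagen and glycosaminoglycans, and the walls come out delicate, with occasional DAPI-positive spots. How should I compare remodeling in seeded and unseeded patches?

Remake the grafts first, because leftover DNA and depleted matrix could obscure any benefit of seeding. Delicate walls with nuclear remnants suggest that your bladders are filling. Opening the apex should cut residual DNA to about a half or a third and spare most of the matrix, whereas prolonging SDS in a filled organ mainly strips glycosaminoglycans.

1. Freeze donor bladders for at least 24 hours at −80°C and thaw at room temperature.
2. Take off the apex, then attach both ureters through 26-gauge needles.
3. Maintain 3 ml/min, widening the outlet if fluid accumulates.
4. Use 1% Triton X-100 (6 hours), deionized water (1 hour), 1% SDS (2 hours) and deionized water again (24 hours).
5. Since supporting data are sparse, verify nuclear clearance and near-native thickness and composition yourself.
6. Divide wet-weight DNA by (1 − water fraction), and consider nuclease above 50 ng/mg dry.

Once an extract passes cytotoxicity testing, randomize patches from each batch to seeded and unseeded groups, and score remodeling blind.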